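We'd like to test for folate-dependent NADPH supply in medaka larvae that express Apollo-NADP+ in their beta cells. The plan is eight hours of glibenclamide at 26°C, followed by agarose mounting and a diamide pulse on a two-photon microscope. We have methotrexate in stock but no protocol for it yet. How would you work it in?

Best answer: You're combining a slow adaptation with an inhibitor, so ask what else that inhibitor could reach while the adaptation develops. Whatever it alters gets counted as its target's doing. People testing honey meet this with catalase, which removes peroxide but also blunts antibacterial methylglyoxal, making peroxide look too important.

With methotrexate, I'd suspect an underestimate. Given for hours, it can inhibit NAD kinase, and may prevent the stress-induced rise in NADP+ that makes a folate block visible. An active pathway would then seem dispensable.

In zebrafish, dosing throughout wipes out the effect, whereas 50 µM for just the last hour lowers the recovery plateau without a detectable change in half-time. Start from that late dose, keeping all eight hours of stress. Since medaka may differ, run vehicle and continuous methotrexate alongside it, and analyse the plateau separately from the rate. If the timing carries over, the late group should settle below baseline while the continuous group should not.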